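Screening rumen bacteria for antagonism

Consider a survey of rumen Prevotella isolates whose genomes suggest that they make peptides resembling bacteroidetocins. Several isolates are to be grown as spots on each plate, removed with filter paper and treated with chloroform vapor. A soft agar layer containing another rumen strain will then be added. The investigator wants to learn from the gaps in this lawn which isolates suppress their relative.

Bacteroides strains making bacteroidetocin A or B often give irregular, sometimes remote clearing in this procedure, and similar peptides might do likewise. The nearest spot should therefore not automatically get the credit.

Mark the spots before blotting and inspect the entire lawn. Before accepting or rejecting an isolate over irregular clearing, retest each possible source alone in duplicate, beside an identically treated producer-free plate. Gaps in that control call for better technique. If it is intact, credit isolates that clear their own plates, and leave patches that never recur unconfirmed.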